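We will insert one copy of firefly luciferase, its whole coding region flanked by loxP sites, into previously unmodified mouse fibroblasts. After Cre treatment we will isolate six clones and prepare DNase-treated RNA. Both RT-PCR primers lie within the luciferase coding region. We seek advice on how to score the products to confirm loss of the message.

The obvious readout is a band of the expected size, and one measured value can conceal a second species. A drug crystal, for instance, can be mistaken for amorphous material because they share a Raman band. In knockout work, that second species may be RNA from a retrocopy, a spliced message reinserted into an ancestor's genome. Such copies keep both primer sites, which is why true mouse Rap1a nulls still give full-sized bands.

That requires a related sequence to survive outside the deletion. Luciferase comes from an insect, so these cells have inherited no copies, and Cre removes the only one introduced. An ordinary agarose gel is sufficient. Include cells without Cre, no-RT and water controls, and a housekeeping reaction for each clone. Score a blank luciferase lane with a positive housekeeping lane as loss of the message.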